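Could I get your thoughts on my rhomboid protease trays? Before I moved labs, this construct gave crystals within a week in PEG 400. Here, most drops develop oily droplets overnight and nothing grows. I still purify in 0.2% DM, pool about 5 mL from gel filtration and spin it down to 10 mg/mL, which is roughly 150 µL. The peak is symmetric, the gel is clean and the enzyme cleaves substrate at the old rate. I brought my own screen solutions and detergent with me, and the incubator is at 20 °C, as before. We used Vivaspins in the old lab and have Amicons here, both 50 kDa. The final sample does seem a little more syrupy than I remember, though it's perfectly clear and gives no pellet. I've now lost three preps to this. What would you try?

I'd go back to the Vivaspins first, because this looks like excess DM. Amicons use regenerated cellulose and Vivaspins usually polyethersulfone (PES). Despite the same rating, DM can pass almost freely through a 50 kDa PES unit while building up in the Amicon, so order the PES version. Your 33-fold concentration could take 0.2% DM to a few percent, at most 6–7%, which would explain both the syrupy sample and the oily phase separation in PEG, while leaving activity intact.

You can check without spending protein. Concentrate 5 mL of gel filtration buffer to 150 µL in each device, then set drops of the retentates against your usual condition. Droplets from the Amicon sample alone would be convincing. A phenol-sulfuric acid assay or TLC against DM standards will give you the actual levels. Assay the real sample too if you can, since protein carries bound DM and may increase retention in either device.

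For the next prep, load the column with a small, concentrated sample and take only the top of the peak, so it needs less concentrating afterward. An Amicon 100K is an alternative, but test an aliquot and keep the filtrate, since a small rhomboid may pass through.

Any leftover protein is worth rescuing. Bind it to a little nickel resin if it's still tagged, or to an ion exchanger, wash with 0.2% DM and elute in a small volume, desalting as needed. Dialysis removes DM slowly. If the drops clear but don't crystallize, screen PEG 400 a few percent either side of the old condition.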